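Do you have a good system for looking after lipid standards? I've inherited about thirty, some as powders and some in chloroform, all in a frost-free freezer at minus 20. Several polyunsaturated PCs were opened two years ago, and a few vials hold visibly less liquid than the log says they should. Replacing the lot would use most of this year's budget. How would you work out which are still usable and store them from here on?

You can probably keep most of them. Saturated lipids, ceramides and sphingomyelins usually last for years, so I'd save the budget for the opened polyunsaturated PCs and your essential calibrants. Check purity and concentration separately, since a vial that has lost chloroform may be pure but too concentrated.

1. Move everything to a manual-defrost freezer at minus 20, suitable for solvents. Frost-free temperature cycling encourages evaporation and moisture entry.

2. Sort by risk. Unopened ampoules and dry, saturated powders need only a spot check. Prioritize opened unsaturated lipids, low vials and anything gummy or yellow.

3. Run full-scan LC-MS on dilutions of about 1 to 5 µM. Look for additions of 16 and 32 Da, chain-shortened products and lysolipids. Silica TLC in chloroform/methanol/water (65:25:4) is a cheap alternative, with degradation showing as streaks or extra spots. I'd want about 95% purity for calibration.

4. Measure the concentration of those that pass. A phosphate assay works for phospholipids and sphingomyelin, although it also counts their breakdown products. For other classes, use GC of the fatty acids or compare with a fresh standard. Don't just top up to the logged volume, because unrecorded use looks the same as evaporation.

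5. Replace failed standards that you need for quantification, in the smallest packs. The old ones can still serve as retention time markers. If you can't test the polyunsaturated PCs, assume they belong in this group.

6. Aliquot the keepers into amber glass with PTFE-lined caps, under argon or nitrogen. Saturated lipids can stay as powders, but unsaturated ones keep better in solution. Use ethanol-stabilized chloroform, add 0.01% BHT to polyunsaturated stocks if your assay allows, and recheck those every six months.

Always let vials reach room temperature before opening, and make sure everything has redissolved. It's also worth weighing each capped vial before it goes back and again before its next use, so you can measure any evaporation directly.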